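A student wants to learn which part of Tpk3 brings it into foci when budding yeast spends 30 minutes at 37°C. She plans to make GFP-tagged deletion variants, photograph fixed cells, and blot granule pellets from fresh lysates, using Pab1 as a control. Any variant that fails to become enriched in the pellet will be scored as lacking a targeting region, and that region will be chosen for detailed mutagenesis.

**1. Will her scoring rule find the targeting region?**

No. Even full-length Tpk3-GFP shows no native pellet enrichment at 37°C, despite forming visible foci in fixed cells. A variant with perfectly normal targeting could therefore be scored as defective. Pab1 is enriched under these conditions, so her control would give false reassurance. Crosslinking before lysis makes full-length Tpk3-GFP enriched, giving her a signal that a deletion could remove.

**2. How should she prepare and compare the samples?**

The variants are untested, so she should divide each stressed and unstressed culture into native and crosslinked halves, always including the full-length strain.

After treatment, she adds formaldehyde to 1% (v/v) to one half and holds it in ice water for 1 hour. She quenches with 0.1 M glycine, then harvests, washes and lyses. The other half is lysed unfixed, and also supplies any kinase assays, because crosslinking can inactivate enzymes.

She clears all lysates at 2,000 × g and pellets at 10,000 × g, each for 10 minutes at 4°C. She blots both fractions, confirms that Pyk1 stays soluble, and compares each strain's stressed pellet-to-supernatant ratio with its identically processed unstressed ratio. If a variant is enriched natively, native fractionation serves for it. Otherwise she reports both results.

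**3. What else does she need before choosing a region?**

She needs live images. Crosslinking might preserve a fragile association, but it might also create or enlarge clusters, and the blots cannot distinguish these explanations. Two negative pellets do not exclude foci either.

She should image stressed and unstressed cells alive at their treatment temperatures, then fix and reimage with identical settings. Stress-induced live foci show that fixation did not create them. If foci appear only after fixation, she withholds the recruitment claim. If full-length Tpk3 forms live foci, she should pursue deletions that are still expressed but lose both those foci and crosslinked enrichment.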